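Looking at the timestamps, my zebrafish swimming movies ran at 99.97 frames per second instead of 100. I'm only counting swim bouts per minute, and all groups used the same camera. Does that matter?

No, it doesn't matter for counting bouts. The difference is 0.03%, so 6,000 frames last about 60.018 seconds instead of 60. A true rate of 60 bouts per minute would read as 60.02, which is negligible beside the variation between fish. All your groups share the same tiny scaling, so the comparisons are unaffected.

Keep your analysis as it is, and report the frame rate in your methods as nominally 100 frames per second (measured 99.97).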